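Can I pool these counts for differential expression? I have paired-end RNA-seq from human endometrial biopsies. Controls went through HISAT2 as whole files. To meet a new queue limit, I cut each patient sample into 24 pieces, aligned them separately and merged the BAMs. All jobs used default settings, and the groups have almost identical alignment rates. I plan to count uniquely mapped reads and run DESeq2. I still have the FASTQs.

The usual check is to compare alignment rates, but those stay nearly constant when reads move from multimapped to unique, which is the move that changes your counts.

HISAT2 reuses splice sites learned from earlier reads. These appear mainly to add alternative placements rather than break ties. Each piece learns fewer sites, so some ambiguous reads pass as unique. Expect roughly 1–2% more unique reads and a tenth fewer secondary alignments, with alignment rate up by under 0.1 percentage point. Only your patients received this shift, and normalization cannot be trusted to remove it if it concentrates in certain genes.

Realign before counting, with the same chunking for everyone and preferably only a few multithreaded processes per sample.

The evidence is narrow and the mechanism is inferred, so check one sample both whole and in 24 pieces. Calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments, then compare gene counts. Any differences between those two runs come from processing, because the reads are identical.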